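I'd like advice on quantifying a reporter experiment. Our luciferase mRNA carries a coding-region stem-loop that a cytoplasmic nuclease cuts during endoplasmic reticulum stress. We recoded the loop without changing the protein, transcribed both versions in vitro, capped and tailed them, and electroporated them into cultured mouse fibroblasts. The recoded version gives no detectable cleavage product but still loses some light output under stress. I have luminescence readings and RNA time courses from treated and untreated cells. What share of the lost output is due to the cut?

You can compare the two reporters directly. Recoding can mislead when a gene is transcribed in the nucleus, because the new bases may form a splice acceptor that joins an upstream donor and diverts the RNA into decay. The rescue then looks too small. Your RNA was made in vitro and delivered to the cytoplasm, so it bypasses nuclear splicing. Donor mutants and junction searches would add nothing here.

First confirm that the two RNA preparations are equally intact and give similar output in untreated cells. For each reporter in each independent electroporation, calculate the fractional loss as one minus stressed luminescence divided by unstressed luminescence. Subtract the recoded reporter's loss from the original's, and divide by the original's loss. That is the share removed by preventing the cut, which you should report with an interval across replicates.

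Then fit decay rates to the RNA time courses to confirm that the rescue comes with greater stability. Some remaining loss of light is unsurprising, since this stress also suppresses translation generally.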